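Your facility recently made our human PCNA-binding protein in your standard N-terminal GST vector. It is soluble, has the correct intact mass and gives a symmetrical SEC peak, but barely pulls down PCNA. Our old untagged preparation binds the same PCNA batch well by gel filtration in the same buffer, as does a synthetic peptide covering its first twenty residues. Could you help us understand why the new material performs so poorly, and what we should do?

The most likely cause is the N-terminal GST in our vector. Your peptide places a PCNA-binding site within the first twenty residues, right beside the tag, where GST could keep it from docking. Intact mass and SEC show that the protein is complete and homogeneous, but cannot show that this site is accessible.

The quickest test is to cleave an aliquot, if the linker has a protease site, remove the GST, and compare cleaved, uncut and old protein in your gel filtration assay. About 10 to 20 µM of each with equimolar PCNA trimer is a reasonable start. If cleavage restores binding, we should simply process the rest that way.

If the uncut fusion also binds by gel filtration, the pull-down is the problem, through crowding on the beads or dissociation during washing. Form the complex in solution before capture, and use two or three brief, cold washes.

If cleaved protein still binds poorly, the leftover linker residues may interfere, as some motifs need a free, native N-terminus. We should then remake it as a His-SUMO fusion, which Ulp1 cleaves without leaving extra residues. Check the old preparation's intact mass first, so we know whether it retains its initiator methionine.

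For future pull-downs, I would use a small C-terminal His or Strep tag, with a beads-only control. Meanwhile, you could immobilise PCNA and capture your untagged protein.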